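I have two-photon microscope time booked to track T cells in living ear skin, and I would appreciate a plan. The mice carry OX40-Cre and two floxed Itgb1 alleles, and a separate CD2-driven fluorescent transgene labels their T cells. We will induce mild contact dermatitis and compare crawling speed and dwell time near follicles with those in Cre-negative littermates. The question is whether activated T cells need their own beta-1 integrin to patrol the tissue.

Move the T cells into Cre-negative animals before you image them. This Cre line recombines across much of the healthy epidermis and its follicles, so your mice must be presumed to lack the integrin in keratinocytes too. Altered tracks could reflect disrupted tissue, and your CD2 label would give no warning.

Purify labeled T cells from Cre-positive flox/flox donors and from Cre-positive donors with normal Itgb1. Transfer each into separate Rag-deficient, Cre-negative recipients, in generous numbers to limit activation from lymphopenia. Confirm engraftment, sensitize, challenge and image. Alternatively, make congenic marrow chimeras and verify reconstitution after eight to twelve weeks. A migration defect intrinsic to T cells should accompany the donor genotype. Wild-type labeled marrow in mutant and control hosts will test the tissue's role.

Take Cre from the mother, and measure Itgb1 deletion in sorted T cells and keratinocytes, since few alleles have been examined in this line's skin. An intense deleted band from an ear notch can come from epidermis alone, so test B cells before calling it germline.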